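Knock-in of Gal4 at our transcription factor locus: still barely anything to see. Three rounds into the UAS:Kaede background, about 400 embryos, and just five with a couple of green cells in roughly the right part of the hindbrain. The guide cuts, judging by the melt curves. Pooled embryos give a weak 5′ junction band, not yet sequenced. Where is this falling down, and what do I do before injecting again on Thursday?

My best bet is that the knock-in works, but inefficiently. Injected embryos are mosaic, and a weak transcription factor promoter may reveal only a few cells. Five in roughly the right place is encouraging, so raise them, along with their healthy siblings.

Before Thursday, sequence the 5′ band, cloning it if mixed, and check that Gal4 is in frame and correctly oriented. Use a genomic primer outside the homology arm, test the 3′ junction too, and include donor mixed with uninjected DNA to catch PCR artefacts. A clean junction points to efficiency, mixed indels to imprecise repair, and a consistent frameshift to a design error that needs fixing first.

Sequence the target from about eight injected embryos as well, because melt curves don't tell you how well a guide cuts. Replace it if indels are much below 50 to 70 percent. Also inject Gal4 mRNA into the reporter background, since a silenced or heterozygous UAS:Kaede will hide successes.

If those pass, inject fresh Cas9 protein and guide into the cell at the early one-cell stage, comparing about 10, 25 and 50 pg of column-purified donor. Include a no-guide control to reveal leaky expression.

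If rates stay low, switch to a donor linearised in vivo with 24 to 48 bp arms, plus a lens or heart marker for sorting. If correct insertions stay dim and your donor fuses the attenuated Gal4FF directly to the host protein, try a Gal4-VP16 version alongside it. Such fusions can be too weak to see in gene traps, though that may not hold for knock-ins.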